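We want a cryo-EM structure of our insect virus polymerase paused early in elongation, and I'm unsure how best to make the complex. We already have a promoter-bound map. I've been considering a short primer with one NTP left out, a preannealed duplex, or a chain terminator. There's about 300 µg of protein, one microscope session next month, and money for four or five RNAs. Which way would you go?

I'd use the short primer with one NTP left out. It builds on your promoter-bound conditions and lets the enzyme reach elongation by its own route.

1. Keep your existing promoter and design two extended templates that first require the missing nucleotide at a product length of about 10 or 15 nucleotides, enough to fill the active-site duplex. If your map shows which template base occupies the incoming nucleotide (+1) site, end the primer opposite it. When the template is held rigidly, a primer pairing further in can fail, probably outcompeted by the NTP matching that base. Buy the templates, the primer and a labelled version, keeping one order in reserve.
2. Spend about 50 µg on gel tests. Try 1 to 2 µM polymerase, a slight excess of promoter RNAs, 10 µM primer, 100 µM of each permitted NTP and 5 mM magnesium for 15 to 120 minutes at 30 °C. Look for one dominant band that extends when you add the fourth NTP. If it reads through, lower the NTPs or shorten the incubation.
3. Scale up the winner at your previous grid concentration and freeze directly, since gel filtration would cost too much protein. Adding a nonhydrolysable analogue of the missing NTP can capture the substrate-bound state.
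4. Freeze several grids, screen beforehand if possible, and collect generously, because you'll probably need to classify out promoter-only particles.

A 3′-deoxy version of the missing NTP is the best rescue for persistent readthrough. Use the reserve order for a preannealed duplex if initiation is poor, accepting that it may bypass native promoter rearrangements. If product forms only without the NTP matching the +1 base, spend it on a primer with less overlap instead.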